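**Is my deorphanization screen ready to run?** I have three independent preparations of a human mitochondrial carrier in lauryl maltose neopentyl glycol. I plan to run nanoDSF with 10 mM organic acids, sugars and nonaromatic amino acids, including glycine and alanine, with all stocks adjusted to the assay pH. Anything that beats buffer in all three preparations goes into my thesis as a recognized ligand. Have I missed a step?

**Best answer:** People usually ask whether the acids will move the pH, but your adjusted stocks take care of that.

I would change the rule for calling a hit, which uses a comparison with buffer to make a claim about this particular protein. A compound that steadies many different proteins also beats buffer, and does so every time you try. Repetition therefore keeps that kind of false positive just as faithfully as it keeps a true one.

In your library, glycine and alanine are the ones to watch. If both pass, they will look like a chemical series, and a row of inactive sugars will make the series look selective. You could build a chapter around an amino acid carrier that is nothing of the sort.

Those two can raise the Tm of a detergent-purified mitochondrial carrier by about 0.5–1°C at only 10 mM, regardless of its substrate. Nobody has established why. That can be about half of a real substrate's shift, so a fixed cutoff is a poor defence.

Before you start, obtain several carriers whose substrates are unrelated to your likely hits. The phosphate, ADP/ATP and oxoglutarate carriers would suit amino acid hits. Run every hit on these and your target at 10 and 50 mM, in matching buffer, detergent and lipid where possible, subtracting each protein's own baseline. Prioritize compounds that move your target while leaving the others within error, then test those in liposomes.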